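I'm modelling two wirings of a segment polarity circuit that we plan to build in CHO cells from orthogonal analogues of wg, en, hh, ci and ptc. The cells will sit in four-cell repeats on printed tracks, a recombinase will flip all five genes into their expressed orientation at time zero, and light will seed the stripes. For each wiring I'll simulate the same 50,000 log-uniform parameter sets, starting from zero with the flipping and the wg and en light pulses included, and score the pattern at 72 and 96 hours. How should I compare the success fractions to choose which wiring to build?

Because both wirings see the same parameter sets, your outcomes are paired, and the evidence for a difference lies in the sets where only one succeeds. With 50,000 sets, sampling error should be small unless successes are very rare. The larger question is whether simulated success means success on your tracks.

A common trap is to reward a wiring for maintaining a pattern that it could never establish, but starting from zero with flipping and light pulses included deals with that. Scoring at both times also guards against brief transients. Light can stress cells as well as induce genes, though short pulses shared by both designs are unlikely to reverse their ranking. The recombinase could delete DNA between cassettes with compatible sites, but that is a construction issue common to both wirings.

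What matters for the ranking is whether the model sets each wiring the same task as the experiment you describe, and it does. Your cells will sit in four-cell repeats, with all five orthogonal genes becoming expressible only at time zero. There should be no earlier pool of the Ci or Ptc analogues to represent, so surviving the start-up transient is part of the job, and the simulations can go ahead unchanged.

Score a success when the pattern holds at both times. Count the sets that work only for the first wiring as b, and those that work only for the second as c. The difference in fractions is (b − c)/50,000, and its 95% margin is approximately 1.96 × √(b + c)/50,000. Report this alongside both fractions, which describe robustness over your sampled ranges and are only a loose guide to success at the bench. Choose the leading wiring if the difference exceeds that margin, and otherwise take whichever is easier to construct.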